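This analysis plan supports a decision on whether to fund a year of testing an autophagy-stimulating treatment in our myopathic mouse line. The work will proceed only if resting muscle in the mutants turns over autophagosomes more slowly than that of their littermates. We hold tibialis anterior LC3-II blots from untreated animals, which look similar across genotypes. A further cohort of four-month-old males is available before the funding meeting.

Base the decision on LC3-II accumulation under colchicine, after demonstrating that accumulation in fed wild types. Untreated levels cannot settle it, because reduced formation and reduced clearance can offset each other.

Mice will receive vehicle or 0.4 mg/kg colchicine intraperitoneally at 0 and 24 hours, with collection at 48 hours. Fed animals usually respond, but not in every laboratory, so a wild-type pilot will check our colony and supply the variance for group sizes.

If the pilot fails, we will add matching arms fasted during treatment, with explicit approval, free water, close monitoring and the shortest fast that yields accumulation. We will not escalate dosing, as 0.6 mg/kg can be lethal.

Genotypes will share blots. Flux will equal mean normalized LC3-II with colchicine minus that with vehicle, and we will test the genotype-by-colchicine interaction within each diet.

Lower flux in fed mutants, corroborated by electron microscopy and checked against LC3 mRNA, will support funding. A deficit under fasting establishes only reduced induced flux. Without accumulation in fed wild types, the funding criterion remains unresolved.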